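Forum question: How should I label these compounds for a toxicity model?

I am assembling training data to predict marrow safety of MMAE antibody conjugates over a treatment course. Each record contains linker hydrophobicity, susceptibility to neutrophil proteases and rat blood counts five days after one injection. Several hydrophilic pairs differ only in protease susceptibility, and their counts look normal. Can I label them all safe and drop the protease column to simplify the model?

Best answer: Keep the column and mark their repeat-dose safety as unknown. Early counts appear to track hydrophobicity, while cleavage-related damage seems to accumulate, so your labels could teach the model false negatives.

To get suitable labels, take pairs matched for hydrophobicity, nontargeting antibody, exposure and loading (about four drugs per antibody). Dose rats intravenously at 10 mg/kg weekly four times, alongside vehicle controls. Compare neutrophils and reticulocytes before the last dose on day 22 and again on day 29, then examine marrow. Support for this timing is limited, so check one pair before relabeling everything.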